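When antibody staining shows no ATP7A in a patient's fibroblasts, it is tempting to declare this copper pump destroyed. But the stain is visible mainly where the protein crowds into the Golgi compartment. A normal amount, spread thinly, can escape the microscope and still appear on a Western blot. Any method that depends on how cells handle a thing can confuse altered handling with absence.

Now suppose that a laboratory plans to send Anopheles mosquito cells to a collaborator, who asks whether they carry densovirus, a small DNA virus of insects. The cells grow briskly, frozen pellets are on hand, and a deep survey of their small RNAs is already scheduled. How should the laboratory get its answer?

Searching the survey would also mean relying on the cells' handling of the target, and would miss anything handled differently. Just as the pump must be gathered together to be seen, viral RNA must be cut into short pieces. Without that step, an infected culture could be shipped as clean.

Such misses do occur. Two stocks of one mosquito line can both harbour densovirus, one rich in viral small RNAs and the other essentially without them, for reasons still unproven. Even an excellent survey with no viral reads leaves the question open. The laboratory should extract DNA from the very stock it will send and run PCR for two separate viral regions, alongside a mosquito gene as a control. Only a controlled negative for both regions justifies reporting "virus not detected".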